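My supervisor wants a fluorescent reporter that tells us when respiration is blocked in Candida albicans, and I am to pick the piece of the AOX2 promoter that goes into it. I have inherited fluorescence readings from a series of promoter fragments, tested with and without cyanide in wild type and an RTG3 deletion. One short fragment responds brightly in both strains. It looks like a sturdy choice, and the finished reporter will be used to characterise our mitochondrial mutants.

That fragment could give me a cyanide sensor. Cyanide induces AOX2 mostly through Zcf2, apparently independently of blocked respiration, whereas the blockade itself signals largely through Rtg3. Brightness without Rtg3 is therefore a warning. Before cloning, I will retest the fragments in both strains in galactose with 10 µM antimycin A and 2.5 µM rotenone. I will also give cyanide to a Complex IV mutant carrying each fragment, comparing against its own untreated signal. Induction there reveals another route. I will choose a fragment that answers both selective inhibitors and loses those responses when their targets are deleted.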